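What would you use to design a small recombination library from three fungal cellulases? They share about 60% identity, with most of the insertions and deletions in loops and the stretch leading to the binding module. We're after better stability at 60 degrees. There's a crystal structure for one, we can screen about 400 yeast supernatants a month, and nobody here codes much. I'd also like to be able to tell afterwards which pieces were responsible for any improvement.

I'd use SCHEMA with its companion RASPP, which picks crossovers that break the fewest structural contacts. The Arnold lab stabilized fungal cellobiohydrolases this way, and one structure is enough at 60% identity. The Python scripts are old, so borrow a bioinformatician for a day. Failing that, choose crossovers by eye in conserved stretches using ChimeraX.

1. Express all three parents first, with the same vector and signal peptide, to check that each gives measurable activity.
2. Align the catalytic domains with MAFFT and check the gaps against the structure. Keep each variable loop within one block, and give every construct the same linker and binding module, since that region aligns poorly.
3. Choose five blocks, giving 243 combinations including the parents. Order the 15 fragments for Golden Gate assembly, with junctions at conserved residues.
4. Build about 60 defined chimeras, with each block version represented evenly and in varied combinations. Sequence them all. Triplicates plus parent and empty-vector controls on every plate fit comfortably within a month.
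5. Heat supernatants at 60 degrees for 10 to 30 minutes, adjusted so the best parent retains about a third of its activity. Assay heated and unheated aliquots at 40 degrees, since their ratio largely cancels differences in secretion. For active clones, use a gradient cycler to find T50, the temperature at which half the activity is lost.
6. Regress T50 on block identity in Excel, using one parent as the reference and ten yes/no columns for the alternative blocks. Each coefficient estimates that piece's contribution in degrees. Record inactive clones separately rather than as zeros.
7. Build the five to ten best predictions, confirm the strongest blocks by single swaps, and test prolonged hydrolysis of your real substrate at 60 degrees.

Eight blocks would give finer mapping, at the cost of more inactive chimeras. If stability matters more than mapping, the PROSS web server needs no coding.

Buffer all supernatants before heating, because differences in culture pH can masquerade as stability.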